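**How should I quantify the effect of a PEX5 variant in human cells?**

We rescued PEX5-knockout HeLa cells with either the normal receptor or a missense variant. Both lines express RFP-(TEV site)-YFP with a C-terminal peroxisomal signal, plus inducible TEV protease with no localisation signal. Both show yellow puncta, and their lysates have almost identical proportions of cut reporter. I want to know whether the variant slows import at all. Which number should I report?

A reporter cut before import leaves its RFP in the cytosol, whereas one cut after import leaves it in a peroxisome, and both give identical bands. Cutting inside is plausible because PEX5 carries folded cargo with bound partners, probably including TEV. Your matching lysates could therefore conceal a severalfold defect.

Report the share of RFP inside peroxisomes. With reporter expression matched, induce protease over about two orders of magnitude and include cells lacking it. On a confocal microscope, those control cells should have punctate RFP, and every sample should have punctate YFP. Compare the lines at one protease level where both red pools are measurable.

Using YFP as a mask, take B as the peroxisomal-to-cytosolic ratio of background-subtracted mean RFP. Then f = Bv/(Bv + 1 − v) approximates import before cleavage. Measure v, the fractional peroxisome volume, separately in each line. Lower f indicates slower import.

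This reasoning rests on yeast work, and protease entry is unproven, so confirm any defect with a protease-free import time course.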